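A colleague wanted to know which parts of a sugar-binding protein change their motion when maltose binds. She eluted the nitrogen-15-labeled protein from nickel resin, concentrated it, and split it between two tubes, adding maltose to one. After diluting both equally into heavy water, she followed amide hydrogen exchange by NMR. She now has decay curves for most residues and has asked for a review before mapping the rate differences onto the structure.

These curves arise from protein exchanging in the presence of imidazole left from elution. Both tubes hold the same amount, but its effect cancels only if free and bound protein respond equally. If it loosens just the free form, maltose will appear more protective than it is. Whether that happens here needs testing. She should dialyze the protein, confirm binding, and measure both forms with and without imidazole restored to its former concentration at matched pH. Only differences that persist without imidazole belong on her map.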